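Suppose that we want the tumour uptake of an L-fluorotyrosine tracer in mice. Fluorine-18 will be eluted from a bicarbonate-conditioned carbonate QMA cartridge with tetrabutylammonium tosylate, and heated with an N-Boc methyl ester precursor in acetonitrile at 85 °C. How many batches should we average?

Every batch exposes a delicate molecule to conditions trusted to make just one change. Such conditions often make others, and the by-products get counted as genuine. In mass spectrometry, one-sugar surfactants can appear to carry two, probably because loose sugar attaches inside the instrument.

Here, base from the cartridge probably removes the alpha proton, creating the mirror-image D form. Averaging would only measure a mixture's uptake more precisely.

Tosylate barely protects this precursor, so expect nearly racemic product. Bicarbonate conditioning also leaves the eluate more basic than water does, so rinse with 2 mL of water only. Precursor design appears to matter much more. Switch to the N-trityl tert-butyl ester, which can exceed 99% enantiomeric excess, and check precursor and product by chiral HPLC before choosing a batch number.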